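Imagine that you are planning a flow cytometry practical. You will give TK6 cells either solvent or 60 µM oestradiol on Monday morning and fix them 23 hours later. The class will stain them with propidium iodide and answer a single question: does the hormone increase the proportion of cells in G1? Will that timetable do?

Fix the cells at 23 hours, just as you intended. At this concentration, TK6 cells are already accumulating in G1 by then.

You would need a different timetable if the class were counting micronuclei. A day's exposure to oestradiol misses those, and you would treat for 48 hours before 23 hours in cytochalasin B. But your students are measuring only cell cycle distribution, so there is nothing to wait for. Have them treat with RNase, gate on single cells and compare the G1 fractions of Tuesday's samples.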